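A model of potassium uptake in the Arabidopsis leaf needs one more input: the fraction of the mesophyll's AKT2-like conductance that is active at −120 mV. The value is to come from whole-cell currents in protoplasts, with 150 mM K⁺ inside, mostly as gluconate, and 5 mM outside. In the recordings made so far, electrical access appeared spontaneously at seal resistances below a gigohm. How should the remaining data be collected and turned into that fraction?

The fraction requires a full activation curve, and that requires a cell that stays stable through many sweeps. Write the recorded current as

I = G_b(V − E_b) + (G_max − G_b)P(V)(V − E_rev).

Here G_b is background conductance including leak, E_b is its reversal potential, G_max is the plateau conductance, and P is the active fraction of a gated component reversing at E_rev.

P can be recovered only if the background stays constant. A conventional hold of −60 to −80 mV often defeats this in protoplasts that open before sealing, because inward current keeps increasing until the recording fails. At a 0 mV command, current usually decreases to a steady level. The procedure follows from that difference.

1. Select 0 mV before contact and let the current settle, which generally takes under ten minutes. Increasing inward current signals failure.
2. Measure input and access resistance with small steps, since leak is barely visible near zero.
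3. Give one-second commands from +120 to −160 mV in 20 mV decrements, **returning to 0 mV for 20–30 seconds after every sweep**. Such short negative excursions are tolerated.
4. End each command with a 30 ms ramp from +70 to −70 mV. If P has no time to change, current is linear in voltage, with slope G = G_b + (G_max − G_b)P. Confirm that linearity.
5. Omit leak subtraction, because most of the gated conductance is active at the hold.
6. Correct voltages for your junction potential, divide G by membrane area, and fit each cell using P = 1/(1 + exp[zF(V − V½)/RT]). V is the corrected step voltage, z the gating charge, and V½ the midpoint.
7. Evaluate P at a corrected −120 mV.

Before modeling this as pure K⁺ transport, compare the ramps' intersection with E_K and see how far it moves when bath K⁺ rises, since other ions can contribute. The holding advice comes from one laboratory's work with protamine-coated pipettes, so confirm stability in pilot cells.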